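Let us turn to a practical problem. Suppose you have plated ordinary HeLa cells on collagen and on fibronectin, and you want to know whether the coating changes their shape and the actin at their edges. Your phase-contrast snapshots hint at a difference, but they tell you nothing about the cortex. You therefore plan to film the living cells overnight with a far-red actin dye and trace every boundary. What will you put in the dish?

Many of you will say SiR-actin. But that probe grips filaments and stabilises them, so it can change the very thing you are tracing. In HeLa cells, six hours at just 100 nM can bring on aggregates and blebs. If you turn the dose down, the staining is faint. If you add verapamil to keep the dye inside, the cells may bleb within the hour.

Now recall that circularity is 4π × area / perimeter². If blebs add a tenth to the perimeter at the same area, you lose about 17%. That is arithmetic, as the actual bias has not been measured.

So use SiR-XActin, a different compound that binds about a hundred times more weakly and labels these cells evenly. Put 0.5–1 µM in the medium, without verapamil, and allow two hours at 37°C. Then leave it there, because washing quickly removes the signal.

This advice rests on the developers' observations. Rehearse the whole night first, on both coatings, and check in transmitted light that stained cells look like those given only solvent.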